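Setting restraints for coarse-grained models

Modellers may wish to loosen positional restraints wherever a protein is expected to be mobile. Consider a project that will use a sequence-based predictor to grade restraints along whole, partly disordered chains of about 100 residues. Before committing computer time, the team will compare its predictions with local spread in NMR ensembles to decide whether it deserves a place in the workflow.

A positive correlation cannot show added value, since several standard disorder and B-factor predictors rank such spread no better, statistically, than predicted secondary structure ordered coil > strand > helix. Code these states 3, 2 and 1. Obtain Spearman correlations for both rule and candidate in each held-out protein, and test the paired differences by Wilcoxon signed-rank. Adjust additionally for predicted disorder and terminal distance, whose merits relative to this baseline remain unmeasured. Medians near 0.7 represent the practical upper range. Prefer the candidate's ranking only when it clearly outperforms the rule.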